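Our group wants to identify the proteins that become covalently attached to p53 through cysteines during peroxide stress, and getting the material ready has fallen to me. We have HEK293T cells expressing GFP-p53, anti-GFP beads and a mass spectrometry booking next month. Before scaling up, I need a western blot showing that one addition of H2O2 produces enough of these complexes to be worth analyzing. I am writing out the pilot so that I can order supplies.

The routine choice would be to expand the cells in high-glucose DMEM and add peroxide, but that can yield almost no p53 complexes, even at doses that trigger DNA damage signaling. Swapping to PBS for the treatment does not recover them. Presumably the well-fed cells make enough NADPH for thioredoxin and glutathione to break the bonds as quickly as they appear. Low-glucose culture can lift the yield to around what diamide gives, so the medium tops my order.

First, I will establish cultures in DMEM with 1 g/L glucose, 2 mM glutamine and 10% fetal bovine serum, and they will stay in it during treatment. With no settled adaptation time to follow, I will start some five days ahead and others the previous evening.

Second, I will keep matching plates at 4.5 g/L. The glucose effect has only modest blot support in this one line, and the explanation has not been tested directly, so I want to see the difference myself. Oxidant-free plates in both media will give me the baselines.

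Third, I will titrate H2O2 beside a 200 µM diamide control, collecting at 5, 15 and 30 minutes. Diamide's complexes crest near a quarter of an hour and largely clear by the hour, so waiting is risky.

Fourth, each plate gets 100 mM N-ethylmaleimide in PBS at 37°C for five minutes, followed by lysis with 100 mM iodoacetamide present.

Fifth, I will capture p53 on the beads, since little of it may be oxidized, and blot reduced and unreduced portions. Sharp, heavy bands that revert to monomer are my signal to scale up.

Should diamide alone succeed, I will verify peroxide delivery with phospho-CHK2, then try glucose oxidase, accepting a weaker signal. Blocking thioredoxin reductase with auranofin is another fallback, though its bands differ from diamide's. The glucose concentration goes on every sample record.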